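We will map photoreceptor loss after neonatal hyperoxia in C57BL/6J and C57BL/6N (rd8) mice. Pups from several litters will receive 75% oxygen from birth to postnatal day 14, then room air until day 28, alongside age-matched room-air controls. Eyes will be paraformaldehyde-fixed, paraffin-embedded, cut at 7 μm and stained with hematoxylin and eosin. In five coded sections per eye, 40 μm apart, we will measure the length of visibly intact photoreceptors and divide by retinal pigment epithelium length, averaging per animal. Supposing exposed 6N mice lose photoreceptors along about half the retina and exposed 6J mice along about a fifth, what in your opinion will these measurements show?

Your readout is a ratio of two lengths in one section, so the question is whether anything between enucleation and scoring changes one length much more than the other. Paraformaldehyde, alcohols, clearing agent and hot wax shrink the eye and often pull the neural retina away from the pigment epithelium. Shrinkage shared by both layers cancels, and unequal shrinkage might shift the ratio by roughly several percent. Separation can tear outer segments, but it leaves the outer nuclear layer recognizable, whereas degeneration thins or removes it. Processing would have to destroy or obscure tens of percent of the retinal length, mainly in one group, to imitate your effect. That is unlikely if you trace each layer along its own contour and do not score detachment alone as loss.

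The boundary of intact photoreceptors is also a judgment, particularly where the layer tapers or where rd8 produces folds and rosettes. Two scorers might place each edge roughly 50 to 100 μm apart. Along a retinal profile of roughly 4 to 5 mm, that amounts to a few percentage points, while your strain difference corresponds to more than a millimetre. With coded sections, this should add scatter without erasing the difference.

Finally, five sections 40 μm apart sample a strip only about 160 μm wide. That could misrepresent small focal lesions, but damage as extensive as you suppose should be captured by consistently oriented sections through the optic nerve head.

I expect the measurements to show the loss you describe, with intact fractions of about 0.5 in exposed 6N mice and about 0.8 in exposed 6J mice. Room-air controls should be near 1, perhaps slightly lower in 6N because of focal rd8 lesions. This would support greater susceptibility of the 6N substrain, measured as the extent of damage along the retina.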